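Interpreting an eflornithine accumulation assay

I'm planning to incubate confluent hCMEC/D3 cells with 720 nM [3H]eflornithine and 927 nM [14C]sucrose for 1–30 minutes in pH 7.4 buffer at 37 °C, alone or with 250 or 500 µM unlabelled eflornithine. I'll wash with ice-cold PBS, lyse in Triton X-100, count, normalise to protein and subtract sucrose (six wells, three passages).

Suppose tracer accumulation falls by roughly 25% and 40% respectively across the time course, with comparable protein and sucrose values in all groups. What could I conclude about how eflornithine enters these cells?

Simple diffusion carries the same fraction of tracer into cells however much unlabelled drug is present. A carrier has limited capacity, so unlabelled molecules compete with tracer and reduce its accumulation. Your additions are roughly 350-fold and 700-fold excesses, and the graded reduction is what competition predicts. Subtracting sucrose accounts for label in residual extracellular fluid and nonspecific leakage.

Could that much eflornithine instead lower accumulation by injuring the cells? It would have to do so within minutes, since the reduction appears throughout the time course. Eflornithine inhibits ornithine decarboxylase, and the resulting polyamine depletion slows growth over many hours to days. Moreover, detachment would lower protein, and leaky membranes would alter the sucrose values, yet both are comparable across groups. Toxicity is not a credible explanation here.

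The sizes of the reductions also fit competition. For a single saturable process with tracer well below half-saturation, fractional inhibition is approximately C/(K + C), where C is the competitor concentration. A K of 750 µM gives 25% at 250 µM and 40% at 500 µM. This is only a rough guide to affinity, because two concentrations cannot define both K and a nonsaturable component. It does show that the remaining 60% need not be diffusion, since the carrier may be only partly saturated. A wider concentration range at early times would resolve that, and selective competitors would help identify the carrier.

You could conclude that **eflornithine enters hCMEC/D3 cells at least partly by a saturable, carrier-mediated process**, apparently of low affinity, which accounts for at least about 40% of tracer accumulation under these conditions.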